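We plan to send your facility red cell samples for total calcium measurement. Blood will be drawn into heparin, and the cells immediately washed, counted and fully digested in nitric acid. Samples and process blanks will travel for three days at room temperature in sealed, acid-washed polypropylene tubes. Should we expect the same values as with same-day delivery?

Calcium from containers is the usual concern, but your cleaned plastic and blanks cover it.

A long, warm wait also lets reactions continue, as when a compound left crystallising for weeks turns into a different one. Living red cells in warm heparin can become leaky to calcium, probably as fuel and membranes fail. For Fluo-4 work we therefore suggest citrate-phosphate-dextrose-adenine at 4°C, despite its binding calcium, and ask users to verify it against fresh blood since labs' results vary.

That drift requires cells and an outside pool of calcium to enter them. Your digests contain neither, and no reaction can alter the amount of an element in a sealed tube. Expect the same values within analytical error, and send them at room temperature as planned.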